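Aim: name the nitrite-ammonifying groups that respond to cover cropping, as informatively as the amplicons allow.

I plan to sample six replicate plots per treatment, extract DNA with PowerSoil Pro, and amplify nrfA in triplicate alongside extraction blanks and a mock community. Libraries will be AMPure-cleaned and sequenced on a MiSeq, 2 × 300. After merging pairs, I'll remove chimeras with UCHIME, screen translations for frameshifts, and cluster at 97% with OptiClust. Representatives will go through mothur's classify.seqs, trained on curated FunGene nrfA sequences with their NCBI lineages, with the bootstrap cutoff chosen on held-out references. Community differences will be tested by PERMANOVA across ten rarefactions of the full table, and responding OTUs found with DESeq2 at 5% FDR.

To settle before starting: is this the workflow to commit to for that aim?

Naming the responders depends on both recovering sound sequences and attaching meaningful labels to them. Recovery looks well covered. Commonly used nrfA amplicons are short enough to merge comfortably, your chimera and frameshift screens address the main artefacts, and the blanks and mock community should expose contamination or gross bias. Primers will miss some lineages, but that limits the scope of any amplicon survey. Rarefaction is also no concern, provided DESeq2 receives the original counts.

Clustering at 97% could split one ecological group across several OTUs, since protein-coding genes accumulate synonymous differences. That costs some power, but it preserves detail, and related OTUs can be interpreted together afterwards.

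The naming step is more vulnerable. By default, classify.seqs matches short nucleotide words to a taxonomic hierarchy. Soil nrfA sequences are often distant from named references, and synonymous changes erase those matches even when the proteins remain recognisably related. The gene has also moved between lineages and occurs as divergent copies within some genomes, so one NCBI taxon can span several nrfA clades, and one clade can contain several taxa. Many responders could therefore come back unclassified, or with a broad label that lumps unrelated variants. Tuning the cutoff on held-out references limits false assignments, but it cannot recover missing information, and those references probably have closer relatives in the database than your soil sequences will.

I would keep the workflow with one change: name the OTUs by phylogenetic placement. Align the translated representatives to full-length NrfA references, including those from soil metagenome-assembled genomes, and place them on a fixed protein tree with a tool such as EPA-ng. Report responders by nrfA clade with placement support, adding organism names only where neighbouring references agree. Some short fragments will remain ambiguous, but I am fairly confident that this lowers the risk of finding clear responders that you cannot usefully name.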